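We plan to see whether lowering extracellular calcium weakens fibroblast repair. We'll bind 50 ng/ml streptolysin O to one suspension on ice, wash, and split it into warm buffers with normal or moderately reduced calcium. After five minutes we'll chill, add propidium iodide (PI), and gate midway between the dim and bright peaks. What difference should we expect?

Uneven toxin binding would be the usual worry, but you bind before splitting. I'd look instead at using a yes-or-no threshold for an effect that may be graded. When a threshold is chosen with obvious cases in mind, the less obvious ones drop out of the count. People extracting root DNA meet this when they discard samples for poor absorbance ratios, although those samples can amplify perfectly well.

With some calcium available, your cells may seal most of their wounds and admit only a trace of PI. They would land on the repaired side, so you could see little difference even if lower calcium matters. Results vary among labs, so treat that as a possibility to check.

Overlay your samples on no-toxin controls, because a partial defect can appear as intermediate cells or a dim peak nudged to the right. Put the gate immediately above the no-toxin peak and leave it there. One gentle dose with five minutes of recovery may also let slow cells finish, so run 50–300 ng/ml with one to two minutes at 37 °C. Compare buffers where normal-calcium cells still mostly reseal but are starting to fail.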